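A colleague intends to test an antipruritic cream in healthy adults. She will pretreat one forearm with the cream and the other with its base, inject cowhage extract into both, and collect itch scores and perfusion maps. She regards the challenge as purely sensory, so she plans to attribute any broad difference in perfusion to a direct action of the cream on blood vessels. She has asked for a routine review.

A quick reading could credit the cream with a direct vascular action when it had actually reduced a nerve-driven flare. Injected cowhage produces an axon-reflex flare about ten times the area of the roughly 1 cm² response to spicules, probably by recruiting mechano-insensitive C-fibres. A cream that quietened nerve endings could shrink that flare without acting on vessels at all.

She should inject β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, using 50 µL in sterile synthetic interstitial fluid at pH 7.4. Both give mild itch in about four fifths of healthy adults without widespread flare. Mild pain is common and needs its own score.

She should scan the pretreated skin before injection and again at 1.5 and 3.5 minutes. The first scan shows the cream's effect on resting perfusion. A vehicle injection shows the needle's contribution, and histamine on untreated skin confirms that flare is detectable. Each trial's map and ratings should be checked together.

If the cream must be tested against cowhage specifically, she should use spicules. Otherwise, I recommend approval with BAM8-22 substituted.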